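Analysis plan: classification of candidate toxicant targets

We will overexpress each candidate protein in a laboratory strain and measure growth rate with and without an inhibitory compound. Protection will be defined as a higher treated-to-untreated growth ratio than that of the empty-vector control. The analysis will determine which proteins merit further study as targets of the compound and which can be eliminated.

Protection scores arise from the protein and its host together. Yeast ferredoxin rescues copper inhibition in BY4741, whose Hap1 defect may expose mitochondrial damage, but not detectably in W303, where weakening it nevertheless increases sensitivity. In case our compound shows comparable host dependence, we will score two backgrounds separately, both with intact antioxidant defenses, at moderately inhibitory doses. We will also compare partial loss-of-function alleles with wild type at a barely inhibitory dose. Candidates showing rescue or sensitization will advance to protein-damage assays, and none will be eliminated before both tests.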